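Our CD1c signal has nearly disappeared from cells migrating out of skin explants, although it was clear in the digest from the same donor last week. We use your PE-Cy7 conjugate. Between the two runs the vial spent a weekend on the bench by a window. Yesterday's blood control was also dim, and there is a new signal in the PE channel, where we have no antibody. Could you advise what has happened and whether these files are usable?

The PE-Cy7 conjugate has almost certainly been degraded by light. When the Cy7 is damaged, energy transfer from PE fails, so the PE-Cy7 signal falls and the antibody emits in the PE channel instead. The dim blood control points to the reagent, so these runs are not evidence that migrating cells lose CD1c.

To confirm, stain compensation beads or blood with the old vial and a fresh one, and compare them uncompensated at identical settings. The old vial should give much more PE relative to PE-Cy7. In yesterday's blood file, the PE signal should also sit on the expected CD1c+ cells, namely DCs and some B cells. If a fresh vial behaves similarly, look for light exposure or prolonged fixation after staining, and check the cytometer's filters and QC.

The files are partly usable. Last week's digest is unaffected, but please do not compare CD1c intensity between the runs, as compensation cannot restore the lost signal. Other markers should be usable once you have checked for extra spillover into channels near PE, such as PE-Texas Red and PerCP-Cy5.5. Recalculate compensation with a single stain from the damaged vial, made as soon as possible and treated like the samples.

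Because your PE channel is otherwise empty, you may also be able to recover the CD1c+ population by plotting PE against PE-Cy7 without compensating those two against each other. Validate the gate on the blood control and check it against unstained migrated cells, since skin cells can be autofluorescent there. If separation is clear, you can report approximate frequencies with the problem noted. Otherwise, exclude CD1c from that run.

Please replace the vial, titrate the new one and make fresh compensation controls from it. Store it in the dark at 2 to 8°C without freezing, and wash out any fixative within 30 minutes. If you have cells left or explants still in culture, restaining with fresh antibody could save this donor's comparison.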